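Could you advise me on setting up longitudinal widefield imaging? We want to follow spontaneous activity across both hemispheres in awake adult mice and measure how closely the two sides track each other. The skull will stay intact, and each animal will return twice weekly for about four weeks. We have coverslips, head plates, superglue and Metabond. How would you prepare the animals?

I would buy a UV lamp and the optical adhesive NOA61, and use that alone beneath the glass. Superglue and Metabond harden whether you are ready or not, often preserving flaws that hide cortex and invalidate the matching location opposite. NOA61 lets you repair the layer first.

Secure the plate to clean, dry skull, keeping glue outside the field, and allow ten minutes. Start with a small central drop of NOA61, lay the coverslip on it, and feed more into the gaps. Spend your time under magnification, chasing out every bubble. Then protect the eyes and illuminate at 310–330 nm for roughly two to five minutes, confirming the timing on a test drop beforehand. Cap the glass before cementing around the plate.

Skip chemical clearing. The transparency from urea and detergent seldom lasts, and EDTA is unlikely to reveal extra vessels.

The evidence is limited and labs disagree, with some getting months from Metabond. Photograph your first windows at surgery and every week, checking both blocked area and visible vasculature.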